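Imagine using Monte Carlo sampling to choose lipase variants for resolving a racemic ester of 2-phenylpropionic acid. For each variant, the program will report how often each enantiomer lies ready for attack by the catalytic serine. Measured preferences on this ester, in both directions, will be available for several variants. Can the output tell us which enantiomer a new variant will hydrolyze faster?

Most people would compare the ready-pose counts. But rate equals pose population times pose reactivity, and counting estimates only the first factor. Equal reactivity is an assumption, as is an accurate population.

For limonene epoxide hydrolase with cis-stilbene oxide, molecular dynamics counts choose wrongly about half the time, despite extra sampling, for unsettled reasons. Whether that extends to this lipase and its bulky ester is unknown.

So predict the measured variants first. Use the counts if they recover both preferences and beat always guessing the majority. Otherwise, discard nothing and measure selectivity.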